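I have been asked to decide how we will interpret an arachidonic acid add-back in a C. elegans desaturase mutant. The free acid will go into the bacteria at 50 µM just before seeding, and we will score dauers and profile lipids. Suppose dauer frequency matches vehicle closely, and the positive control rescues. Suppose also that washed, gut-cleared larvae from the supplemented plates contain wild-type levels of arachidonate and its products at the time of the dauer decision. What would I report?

The larvae would already have normal lipid levels at the stage that matters, with surface and gut contamination removed. I would ordinarily distrust a negative from free acid mixed into food, since methyl arachidonate reduces daf-7;fat-3 dauers at a dose where the acid fails. That worry applies when the supplement may have left the deficiency uncorrected. Here both arachidonate and its products would be restored, so I would have no need to repeat with the ester. I would report that restoring them is insufficient to prevent arrest under these conditions.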